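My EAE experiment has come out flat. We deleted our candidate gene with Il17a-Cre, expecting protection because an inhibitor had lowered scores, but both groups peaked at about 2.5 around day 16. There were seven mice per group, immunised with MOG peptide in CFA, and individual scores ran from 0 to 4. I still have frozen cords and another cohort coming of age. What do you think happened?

Most likely the experiment was too small to tell. With scores from 0 to 4, your standard deviation is probably around 1.3, so seven per group would reliably detect only a difference of about two points. Partial protection could easily be hiding there. I'd consider these explanations, in order:

1. Variability masked the effect. Plot each mouse and compare incidence, onset, cumulative score and weight loss. Zeros among controls suggest uneven induction, so check that the emulsion holds as a drop on water and use one titrated lot of pertussis toxin.

2. Deletion was incomplete or too late. Il17a-Cre acts only once IL-17A is switched on and misses some expressing cells, so a gene needed for early differentiation may already have done its job. Sort IL-17A-positive CD4 cells from draining nodes around day 10, using a reporter or secretion assay, and measure loss of the floxed exon by qPCR. If you have an antibody, compare protein levels with matched control cells too, since a stable protein may linger after excision. Cd4-Cre deletes earlier and usually more completely, though it also affects regulatory and CD8 T cells.

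3. The inhibitor works through other cells, such as myeloid cells or microglia, or through another target. Treat conditional knockouts with it. If the protein is gone and they are still protected, the drug doesn't need your gene in IL-17-expressing cells.

Check deletion in two or three mice before committing the new cohort. If it's good, aim for 15 to 20 per group, enough for a difference of roughly 1.3 points, or nearer 28 to detect one point. You can pool planned cohorts with experiment as a blocking factor. Use sex-matched, co-housed littermates, score blind to day 28, and choose cumulative score as the endpoint beforehand. Include Cre-positive controls, since the common knock-in disrupts one Il17a allele.

The frozen cords are worth a modest effort: stain for CD4 and myelin if they were embedded, or run qPCR for Il17a, Ifng and Csf2 if snap frozen. They may reveal altered inflammation, but they can't establish deletion, because the targeted cells contribute too little of the DNA.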